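Seeing more cells per square millimetre in one flattened retina, you might call it the healthier one. But it may just have lost more of its edge during dissection. Cells are sparse out there, so trimming raises the average density while lowering the total, however accurately you count.

Now take soil that has been separated in a heavy sodium salt solution. Wash the salt from the mineral fraction and some organic carbon leaves too, by an amount that varies between soils. In both cases, preparation has changed the answer before any measurement begins.

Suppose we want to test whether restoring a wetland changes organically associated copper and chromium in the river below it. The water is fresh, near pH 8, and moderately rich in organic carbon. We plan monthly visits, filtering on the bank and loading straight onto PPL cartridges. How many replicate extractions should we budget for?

Before you reach for a power calculation, notice that every replicate throws away the same kind of material. Repetition reduces scatter, but it faithfully reproduces a selective loss. Our missing retinal edge, our soil washings, is the population of charged ligands. At pH 8 that is most of them, and they run through with their metals. Copper will read low, and chromium may sit so near the blank that we would miss a real change.

Could acid help, given that it also pulls complexes apart? You have to know the answer for this system. In fresh river water, pH 2 retains about four times the organic matter, delivering twice the copper and tens of times the chromium. By a salinity of around 17, the copper benefit has gone.

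So acidify the filtrates to a measured pH of 2 with trace-metal-grade HCl. Confirm the gain on one representative water, extracted in replicate at both pH values with blanks. Then choose your replicate number from the blank-corrected scatter at pH 2 and the smallest change you care about.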